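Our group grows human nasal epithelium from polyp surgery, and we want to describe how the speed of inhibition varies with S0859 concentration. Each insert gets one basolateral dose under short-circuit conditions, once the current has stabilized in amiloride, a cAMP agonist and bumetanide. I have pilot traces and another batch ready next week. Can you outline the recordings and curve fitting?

Reserve part of that batch for controls containing CFTRinh-172 before the agonist, covering vehicle and every S0859 dose. Bronchial cells answer S0859 with a small, temporary increase in current that persists without CFTR activity and is inhibited by CaCCinh-A01, implicating calcium-activated chloride channels. Its dose dependence is not established, and nasal cells need their own check. If present, it would make a fit from time zero confuse opposing currents with slow inhibition.

Should the controls show an increase, you have three options.

- You can exclude it by starting each fit after its measured duration.
- You can suppress it with the lowest effective apical CaCCinh-A01 concentration and preincubation time. Verify both that it vanishes and that the cAMP response stays intact, or leave the blocker out.
- You can subtract the baseline-corrected control as an approximation, provided it comes back to baseline. A lasting drop means you would also subtract real inhibition.

Then fit I(t) = I∞ + A·exp(−t/τ) for the final current, amplitude and apparent time constant. Trust τ only if later windows and alternative corrections agree. At doses where the increase masks most of the decay, give plateau inhibition alone.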